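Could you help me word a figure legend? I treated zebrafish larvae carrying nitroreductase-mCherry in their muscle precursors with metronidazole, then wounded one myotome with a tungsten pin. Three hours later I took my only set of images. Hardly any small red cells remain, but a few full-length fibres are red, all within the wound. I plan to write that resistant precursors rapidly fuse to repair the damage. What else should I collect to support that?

Leave that claim out, because these fibres demonstrate neither survival nor fusion. Write: "Red fibres at the wound are probably injured fibres that took up mCherry from ablated cells, although earlier labelling cannot be excluded."

Then repeat alongside vehicle larvae, imaging the same myotomes before wounding, hours afterwards and daily for three days. Exclude and report fibres that were already red or that redden quickly and fade. Count only lasting label gained from about one to two days, as timed in your controls. Assess survival by counting intact mononucleate precursors.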